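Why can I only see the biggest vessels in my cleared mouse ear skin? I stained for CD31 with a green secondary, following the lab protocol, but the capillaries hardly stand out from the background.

My best bet is that autofluorescence is drowning out the capillaries. Skin, hair and ear cartilage all glow in the green, so only the brightest vessels stand out. Switch to a cross-adsorbed far-red secondary, such as Alexa Fluor 647 at about 1:500.

To check first, image an unstained, cleared piece at your usual settings. If it looks nearly as bright as your stained background, autofluorescence is the problem. If it is much darker, consider these causes:

- Poor antibody access is likely if capillaries look better near the cut edges. Separate the dorsal and ventral leaflets and gently remove the cartilage to expose the dermis, since antibodies barely cross intact epidermis.
- Nonspecific binding shows up as extra background in a secondary-only control. With a rat primary, use an anti-rat secondary adsorbed against mouse, because it can otherwise bind the tissue's own IgG.
- Weak labelling leaves capillaries faint even at the edges. Shorten fixation and titrate the primary, or try a goat polyclonal CD31 with a matching secondary.
- Clearing may be costing you signal if the capillaries looked good in PBS beforehand. Media rich in iohexol (Histodenz), such as RIMS, dim Alexa Fluor 488 and FITC, so check your recipe. Split ear skin is thin enough to image in 80% buffered glycerol instead.

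For the next attempt, I would remove the hair, split the ear and fix in 4% PFA for one hour at 4°C. Block for two hours in PBS with 5% donkey serum and 0.3% Triton X-100, then incubate in primary at around 1:100 to 1:200 for two nights at 4°C, rocking. Apply the donkey secondary overnight, and wash five times for an hour after each antibody. Mount with the dermis facing the coverslip, and set the exposure for the capillaries, even if large vessels saturate.

If you must use the existing samples, take confocal stacks with a narrow emission window, around 505 to 535 nm, and project only the planes containing the vessels. Leaving out the epidermis and cartilage often recovers useful contrast.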